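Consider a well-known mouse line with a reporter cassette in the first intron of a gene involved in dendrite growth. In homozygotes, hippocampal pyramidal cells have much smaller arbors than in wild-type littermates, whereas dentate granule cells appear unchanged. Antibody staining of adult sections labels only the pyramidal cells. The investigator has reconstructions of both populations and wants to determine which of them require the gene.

Start with the transcript. The coding exons remain, so splicing past the cassette leaves some fraction r of normal gene function.

Suppose, as a simplification, that pyramidal cells grow normally when function reaches a threshold P, and granule cells when it reaches G. The observations imply:

G ≤ r < P.

Independence from the gene means G = 0, but any G between zero and r fits equally well. Neither a severe pyramidal defect nor more precise granule measurements can separate those possibilities. The experiment must set r to zero.

To do so, excise an essential early floxed exon in the germline, backcross away Cre, and intercross heterozygotes. Verify protein loss in homozygotes by western blot. Compare both populations with trap and wild-type mice at equal age and background. A granule defect appearing only with the deletion implies 0 < G ≤ r.

That inference is indirect, and some traps are true nulls, so also assay correctly spliced RNA and full-length protein.

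Finally, negative staining samples one age and plane. Check whole granule cells throughout development using a tagged allele.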